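To count the vesicles that a nerve impulse releases, physiologists divide the muscle's response by the size of a spontaneous miniature event, taken as one vesicle. In hyperexcitable flies the count comes out low, probably because the miniatures themselves contain several. Removing the conspicuously giant events doesn't cure it.

My other reading concerned estimating how many variables neurons represent by grouping similar responses. That estimate also runs low, probably partly because groups for related variables fuse. Nothing physically sticks there, but I see the same mistake in reasoning: the finest division available is assumed to be indivisible.

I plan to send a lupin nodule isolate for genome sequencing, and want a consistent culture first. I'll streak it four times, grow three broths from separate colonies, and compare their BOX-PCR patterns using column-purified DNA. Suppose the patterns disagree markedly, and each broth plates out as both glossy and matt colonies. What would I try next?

My finest division is the isolated colony, and nothing shows that it starts from one cell. Small groups escape a procedure that removes only obvious ones. Avoiding touching colonies is like eliminating the giant synaptic events, since what remains may still be multiple. Two partners growing in varying proportions would explain the shifting patterns, and I might sequence both as one unstable strain.

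Soybean nodule bacteria can remain paired through streaking and plant passage, probably in clumps, so stubborn variation is no proof of dimorphism. With lupin I can only suspect this, and must test it by making single founders likelier.

I'll suspend single colonies across a dilute sodium deoxycholate series, including plain buffer, and vortex flat out for five minutes. Dilution plates get at least a week. From a concentration where both types survive, I'll pick several of each. If it was a mixture, the lines should now breed true with distinct, repeatable fingerprints, and I'll sequence them separately.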